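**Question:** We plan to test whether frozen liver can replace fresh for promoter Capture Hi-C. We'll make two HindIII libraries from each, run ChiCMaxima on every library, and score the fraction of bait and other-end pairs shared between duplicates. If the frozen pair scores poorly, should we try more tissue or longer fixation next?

**Best answer:** Your score requires two thin samples to put a peak in precisely the same place. When counts are low, chance decides which of several neighbouring positions comes out highest. Each library holds few of the possible ligation products, so one loop may be called on different fragments, and you could reject perfectly usable tissue.

Try reanalysis first. Even good replicates can share under 10% of exact calls with ChiCMaxima. GOTHiC approaches 50%, but its loops aren't necessarily better. Labs' results are mixed, so check your own, fresh and frozen alike. Measure the distance from each call to the nearest one for that bait in the duplicate, and choose a matching tolerance from the distribution, starting at 20 kb. That is too coarse to identify single enhancers, but suits a comparison of preparations. Report exact and tolerant agreement, with denominators, before changing anything at the bench.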